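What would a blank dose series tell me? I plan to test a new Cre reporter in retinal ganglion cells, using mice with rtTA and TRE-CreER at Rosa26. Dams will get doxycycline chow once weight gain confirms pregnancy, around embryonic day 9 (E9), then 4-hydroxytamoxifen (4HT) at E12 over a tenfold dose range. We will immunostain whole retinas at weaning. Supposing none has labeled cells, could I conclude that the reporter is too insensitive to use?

Best answer: Look at how long your driver stays switched off before you first call on it. A drug-responsive promoter that goes through early development without firing can become unresponsive, probably through epigenetic silencing. When the first stage of a system fails that way, testing the second stage at many strengths just repeats the same failure.

Waiting for weight gain leaves the Tet promoter unused until E9. With these alleles, a start after about E5 yields few or no ganglion cells, even with very sensitive reporters and plenty of 4HT. Your blanks would be expected from a good reporter too, so you might discard yours without having tested it.

To keep this CreER inducible for sparse labeling, begin doxycycline at E2–E4, although you won't trigger recombination until E12. Extra 4HT cannot make up for missing that period. Put every plugged female on the chow at E3, accepting that some won't be pregnant; 1.75 mg/g is a workable concentration. Keep that schedule constant across your dose series, and add doxycycline-only litters for background. Also give some dams doxycycline from conception plus 4HT as positive controls, ideally including a known reporter. Judge the new reporter only once those controls show that the driver is working.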